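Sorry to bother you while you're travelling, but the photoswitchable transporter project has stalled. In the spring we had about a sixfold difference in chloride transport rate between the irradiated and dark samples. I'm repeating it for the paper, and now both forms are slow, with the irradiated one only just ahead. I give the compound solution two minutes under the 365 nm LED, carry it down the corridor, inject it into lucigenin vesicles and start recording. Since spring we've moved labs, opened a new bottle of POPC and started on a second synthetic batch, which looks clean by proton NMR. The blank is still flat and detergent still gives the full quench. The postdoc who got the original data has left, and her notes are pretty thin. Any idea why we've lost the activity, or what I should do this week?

My best bet is that less of the active isomer is reaching the vesicles since the move. I'd check these in order:

- It may be relaxing in the corridor, or the LED may be delivering less light. Take UV-vis spectra before irradiation, immediately afterwards and after the walk. Then irradiate beside the fluorimeter until the spectrum stops changing, and inject under dim light.
- If the dark rate has really fallen too, suspect the dose. Make fresh stock, check its absorbance and compare with any surviving first batch, since proton NMR misses inorganic salts.
- The vesicles may differ, which your controls wouldn't necessarily reveal. Run a known chloride carrier, and try other POPC if that's slow.

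If relaxation is fast, irradiate in the cuvette, with a lucigenin bleaching control. Do also ask the postdoc about her solvent and LED distance.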